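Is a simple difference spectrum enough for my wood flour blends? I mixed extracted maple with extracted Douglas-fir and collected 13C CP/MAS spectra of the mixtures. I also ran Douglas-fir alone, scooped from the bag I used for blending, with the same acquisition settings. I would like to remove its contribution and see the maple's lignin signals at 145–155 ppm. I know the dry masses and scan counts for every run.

Yes. Scale the Douglas-fir spectrum by its mass in each blend and by scan count, then subtract.

Subtraction misleads when softwood stands in for a hardwood's own guaiacyl lignin. Its 153 ppm shoulder then probably strips out syringyl signal, roughly halving the syringyl/guaiacyl ratio. Your reference is the very material in the mixture, so the shoulder you remove really is there, and the maple's signals remain intact.

Reports on subtraction vary among labs, so confirm that different blends leave the same maple lineshape, without negative dips.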